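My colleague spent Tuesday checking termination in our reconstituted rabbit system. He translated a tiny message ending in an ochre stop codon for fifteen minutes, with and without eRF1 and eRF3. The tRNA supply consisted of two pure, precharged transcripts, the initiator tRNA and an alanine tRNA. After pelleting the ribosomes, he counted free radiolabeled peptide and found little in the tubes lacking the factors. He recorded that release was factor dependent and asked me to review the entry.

His conclusion is sound. Omission tests can mislead when hours of incubation with a full tRNA pool let ribosomes misread the stop and produce longer, active reporters. Reports of that are inconsistent, so anyone using those conditions should check product size on a gel.

Here, neither of the two tRNAs is a plausible match for the stop codon, which leaves no practical route onward. He should proceed normally by subtracting the no-message blank, dividing free peptide by total peptide synthesized, and comparing that fraction between conditions across independent reactions.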